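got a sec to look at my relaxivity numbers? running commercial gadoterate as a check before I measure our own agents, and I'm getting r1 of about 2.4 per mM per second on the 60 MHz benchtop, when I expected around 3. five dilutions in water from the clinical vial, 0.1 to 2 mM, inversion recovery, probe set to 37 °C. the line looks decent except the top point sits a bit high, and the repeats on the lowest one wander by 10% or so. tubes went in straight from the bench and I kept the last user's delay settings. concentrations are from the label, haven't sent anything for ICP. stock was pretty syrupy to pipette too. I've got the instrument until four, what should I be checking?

My best bet is that your dilutions are weaker than you think, because viscous stock under-delivers from an air-displacement pipette. The label is reliable, and about 2.9 is right for water at 37 °C. The delays and temperature need fixing too, and they're quicker to test, so put the tubes in a 37 °C block now and work in this order:

- Check the recycle delay, which should be at least five times T1. Your 0.1 mM sample should have a T1 near 1.8 s, so use 10 to 15 s, and 20 s for water. A short delay can make dilute samples look too fast and flatten the slope.
- Match the inversion times to each tube, with about ten points from well below T1 to five times T1. Expect about 160 ms at 2 mM. Use a three-parameter fit and check the pulse calibration and gain.
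- Give each tube 10 minutes at 37 °C. Warming during the run could explain the wandering repeats, and a cool tube could explain the high top point. Cold samples raise r1, though, so that won't explain your low value.
- Rerun the lowest and highest tubes. You should get rates near 0.55 and 6.1 per second. If you do, remeasure the rest and you're done. If they're steady but the slope is still low, remake the series.

For the new series, weigh the stock or use a positive-displacement pipette. Assuming the usual 0.5 M vial, 200 µL made up to 10 mL gives a 10 mM intermediate that pipettes easily. If weighing, convert using the density in the product information. Make each dilution directly from that intermediate, include a water blank, and fit 1/T1 against concentration with a free intercept, which should be about 0.25 per second.

If it's still 2.4 by four, save the raw curves and send aliquots of those same tubes for ICP, so you can correct the concentrations without remeasuring.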